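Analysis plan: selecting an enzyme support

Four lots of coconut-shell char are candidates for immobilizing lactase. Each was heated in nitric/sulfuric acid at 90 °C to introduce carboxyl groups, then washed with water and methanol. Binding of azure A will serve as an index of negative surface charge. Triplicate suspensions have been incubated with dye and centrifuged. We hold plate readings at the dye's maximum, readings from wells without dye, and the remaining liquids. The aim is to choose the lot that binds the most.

No lot will be scored until its spectra pass inspection. Harshly oxidized char can release soluble fragments despite washing. These appear to bind dye in solution and can displace its band some 35 nm to longer wavelengths, so the leakiest support could look like the best. Dye-free wells cannot correct an interaction that requires dye. Evidence across chars and dyes is sparse, so every lot will be examined.

1. We will prepare dye-free extracts at the assay's dose, pH and incubation time, centrifuge them and note any browning.
2. We will scan extracts, retained liquids and dye-only controls. After extract subtraction, peak position and shape must agree with the control within replicate scatter.
3. We will compare extracts containing known dye additions, blank-corrected, against buffer standards. This check rests on reasoning from the proposed mechanism.

Passing lots will be scored as 100 × (C0 − Cf)/C0, where C0 is the control concentration and Cf the residual concentration. Lots with displaced bands will be listed as unquantifiable, with their leaching and shift, and left unranked. We will not substitute the new maximum, since free and bound dye may absorb differently.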